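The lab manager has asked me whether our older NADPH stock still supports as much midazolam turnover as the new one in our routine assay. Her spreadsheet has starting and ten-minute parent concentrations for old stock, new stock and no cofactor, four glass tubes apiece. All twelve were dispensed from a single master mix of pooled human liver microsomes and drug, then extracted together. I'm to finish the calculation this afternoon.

I should use the one no-cofactor mean for both stocks and do the ordinary subtraction. For each, percent depletion is 100 × (mean parent without NADPH − mean parent with that stock) / starting parent.

I would hesitate if the control tubes held different microsomes from the reaction tubes. A lipophilic drug can show very different non-metabolic losses from one preparation to the next, and a borrowed baseline can then supply all of the apparent turnover. But these twelve tubes came out of one master mix. Their membranes, drug and handling are the same, so the control already matches both groups, and I have no reason to request another run.

I'll work out the two percentages and show the spread among the four replicates beside each. Provided depletion stands clear of control loss and scatter, I can compare them directly. Distinctly less turnover with the old stock would be grounds to replace it. If they agree within replicate variation, I'll tell her this assay detects no difference between the stocks.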